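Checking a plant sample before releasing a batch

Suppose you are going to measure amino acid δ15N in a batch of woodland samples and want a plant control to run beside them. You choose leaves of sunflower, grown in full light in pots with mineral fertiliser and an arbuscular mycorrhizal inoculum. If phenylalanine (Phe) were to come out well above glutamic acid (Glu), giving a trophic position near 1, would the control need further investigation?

Diagnosis: That result would be normal. A producer's score is deceptive in plants that live on fungi, where Glu and Phe are both elevated by roughly 10‰ against neighbouring autotrophs and the equation cancels the elevation. Sunflower, however, is a known autotrophic C3 plant. It fixes its own carbon, and having ordinary mycorrhizas does not change that. Phe well above Glu is the expected pattern in its leaves.

Check: Use the conventional equation for terrestrial C3 plants:

TP = (δ15N of Glu − δ15N of Phe + 8.4)/7.6 + 1

Phe about 8‰ above Glu therefore gives a TP close to 1. Small departures are expected from analytical error and natural variation among plants. If the value is far off, confirm that the spreadsheet uses the C3 constant and not the aquatic one, then inspect peak separation and your standards.

Action: This control needs no comparison with neighbouring plants. Provided the routine standards pass, accept a TP near 1 as a correct description of a producer and continue with the batch.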